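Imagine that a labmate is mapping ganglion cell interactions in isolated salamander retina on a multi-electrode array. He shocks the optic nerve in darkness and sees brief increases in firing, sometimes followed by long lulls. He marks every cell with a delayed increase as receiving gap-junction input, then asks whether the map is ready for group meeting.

Most people would first try a bath shock, but getting no response would not establish network input. Here, a gap-junction blocker usually abolishes the lull and spares the increase, so his map may exaggerate coupling.

He should compare the same cells before and during 100 µM meclofenamic acid, scoring each phase separately. If lulls persist, he must verify the block. Increases that vanish while baseline and antidromic firing hold are candidates for coupling. He should draw one map per phase and relabel surviving increases "nerve-evoked excitation."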